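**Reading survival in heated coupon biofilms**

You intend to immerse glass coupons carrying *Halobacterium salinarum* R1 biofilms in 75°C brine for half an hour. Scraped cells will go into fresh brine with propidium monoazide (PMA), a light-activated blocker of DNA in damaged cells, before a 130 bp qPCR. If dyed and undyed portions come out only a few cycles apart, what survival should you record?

Converting that gap directly into survival overcounts the living, because standard PMA treatment in brine incompletely blocks heat-killed R1. Lowering salt is only part of the remedy. Resuspend in 2 M NaCl, 25 mM KCl and 15% sucrose, then pair EDTA pretreatment (20 mM for biofilms, 10 minutes) with a 579 bp 16S target, using 100 µM PMA. Rule out possible handling injury by live/dead staining before resuspension and after EDTA. Record survival once live controls show almost no gap and killed controls (70°C, 10 minutes) show ten cycles or more.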